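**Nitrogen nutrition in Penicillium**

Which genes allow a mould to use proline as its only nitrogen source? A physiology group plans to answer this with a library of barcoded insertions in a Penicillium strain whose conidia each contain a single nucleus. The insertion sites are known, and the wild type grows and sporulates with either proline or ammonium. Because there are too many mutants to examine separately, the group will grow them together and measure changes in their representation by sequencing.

The decisive choice is the material from which DNA is taken. Use a new generation of conidia produced on solid medium. Agreement between replicates may then reach a correlation of about 0.6, while mycelium from flasks can give as little as 0.1. Spore formation may help by releasing nuclei from an interconnected network into particles that mix freely. These expectations come from another species, and the mechanism is unsettled, so first verify replicate agreement and loss of known proline mutants on a small scale.

Raise fresh spores on supplemented rich agar and retain a baseline aliquot. Inoculate replicate proline and ammonium plates that are otherwise identical. Once the new spores ripen, wash them off, mix within replicates, and count barcodes. Average log2(final proportion / baseline proportion) over each gene's insertions, then repeat with the ammonium proportion as the denominator.

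Both comparisons must give a score below −1.5 that lies more than three standard errors below zero. Mutants with a general sporulation defect decline on both nitrogen sources and therefore fail the second comparison. Confirm the remaining candidates individually.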